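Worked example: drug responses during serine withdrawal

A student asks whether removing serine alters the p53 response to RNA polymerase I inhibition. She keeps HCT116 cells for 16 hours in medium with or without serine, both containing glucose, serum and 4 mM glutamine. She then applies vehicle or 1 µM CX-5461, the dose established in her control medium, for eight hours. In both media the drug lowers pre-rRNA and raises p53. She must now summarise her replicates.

The ordinary comparison is appropriate. For each replicate, divide the treated pre-rRNA value by the vehicle value from the same medium. Do likewise for p53 after correcting for loading. Compare the log fold changes between media, and report the difference with its confidence interval.

A dose carried over from control medium becomes suspect when glutamine is scarce or absent. Under those conditions, 1 µM CX-5461 may leave both pre-rRNA and p53 unchanged despite ongoing uL5 and uL18 synthesis. One must then titrate towards 10 µM before proposing a signalling defect.

These cultures, however, had 4 mM glutamine throughout, and their pre-rRNA fell on treatment. The resistance is not a general consequence of withdrawing an amino acid, and nothing here suggests it. Raising the dose tenfold would only invite stronger effects on topoisomerase II, the drug's other target.

The student should therefore keep her 1 µM data and conclude that CX-5461 still induces p53 during serine withdrawal. Her replicate comparison will show whether the size of that response differs.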